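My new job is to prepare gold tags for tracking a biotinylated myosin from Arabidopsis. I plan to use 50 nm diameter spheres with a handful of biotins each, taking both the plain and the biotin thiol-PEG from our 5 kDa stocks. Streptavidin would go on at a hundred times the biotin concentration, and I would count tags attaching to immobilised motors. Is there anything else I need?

I need shorter plain PEG. With both stocks at 5 kDa, this gold binds biotinylated targets roughly ten times more slowly, even after that much streptavidin, and I could easily blame the motors. I will pair 3 kDa plain chains with the 5 kDa biotin chains at 1575:1 and load at 170 nM. Keeping our existing stocks would mean loading at 1.7 μM instead. Since a poor batch has a perfectly normal size, I will approve the tags by their capture on biotinylated glass. The 3 kDa PEG goes on this week's order.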